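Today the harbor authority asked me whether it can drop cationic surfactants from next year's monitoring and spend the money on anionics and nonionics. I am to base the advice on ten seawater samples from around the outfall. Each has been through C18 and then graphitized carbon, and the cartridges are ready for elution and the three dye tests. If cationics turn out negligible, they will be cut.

My advice depends on whether a low cationic reading is real. Pooling eluates could manufacture one, since anionics from C18 would mask cationics from carbon. Cationics can also inflate nonionics, further skewing the priorities. I will therefore assay each extract separately for all three classes, then total each class as (C₁V₁ + C₂V₂)/V_sample, using extract concentrations and volumes. I will also spike replicate extracts with cationic standard and check whole-procedure recovery. If the spike disappears, I cannot recommend dropping cationics, however empty the samples look.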